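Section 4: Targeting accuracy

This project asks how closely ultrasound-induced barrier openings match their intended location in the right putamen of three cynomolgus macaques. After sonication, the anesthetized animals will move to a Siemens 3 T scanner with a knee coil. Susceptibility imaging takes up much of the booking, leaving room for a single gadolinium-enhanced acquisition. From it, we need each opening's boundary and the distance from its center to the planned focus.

The enhanced acquisition will be T1-SPACE, a T1-weighted 3D turbo spin echo with variable flip angles. Moving blood loses signal during its echo train, whereas gadolinium lodged in tissue stays bright. Patchy openings may disappear into the anatomy on MPRAGE. Substituting FLASH would leave enhancing vessels that could pull the measured center off target.

1. Collect susceptibility images and a registration MPRAGE before contrast.
2. Give 0.1 mmol/kg gadolinium about 2.5 hours after sonication. Hold this interval and the piloted injection-to-scan delay constant.
3. Run SPACE at TR 700 ms and TE about 6.4 ms, with 0.5 mm isotropic resolution.
4. Register it to the anatomy and trace foci along the entire beam path.
5. Review each focus in three planes and against the left hemisphere, excluding choroid plexus and slow veins, before computing the center.

Support for this choice is mainly visual, and other groups' findings are mixed. Initial sessions will therefore be extended to add gradient echo, alternating which runs first. For both sequences, we will calculate (target mean − mirrored mean) / noise standard deviation.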